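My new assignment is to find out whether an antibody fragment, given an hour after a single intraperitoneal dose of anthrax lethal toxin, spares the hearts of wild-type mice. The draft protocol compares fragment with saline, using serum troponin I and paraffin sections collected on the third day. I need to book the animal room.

Troponin I leaks from injured heart cells and is then cleared, so each value reflects recent release. In some toxin-treated mice it is high while they seem well and can be normal once they sicken, despite heart damage. My saline group could therefore look uninjured on day three, and paraffin sections might not correct me.

Since labs disagree about the decline after 36 h, I will check our timing in a few mice first. I am booking bleeds at 24 and 48 h, plus 6–8 h if the room is free.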